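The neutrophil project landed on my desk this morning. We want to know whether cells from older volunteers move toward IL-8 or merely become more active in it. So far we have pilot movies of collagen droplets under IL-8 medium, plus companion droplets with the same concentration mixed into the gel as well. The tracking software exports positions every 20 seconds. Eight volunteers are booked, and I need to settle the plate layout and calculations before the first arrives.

I should judge direction against attractant-free and reversed droplets, and use the companion droplets for speed. Equal added IL-8 may leave less free IL-8 inside the gel if collagen adsorbs it. The companions could therefore contain a weak outward gradient, and subtracting their movement would discard real chemotaxis. A drift of half a micron per minute would cost a tenth of a good 5 µm/min response, but half of a 1 µm/min response. I could wrongly conclude that weak responders cannot steer.

Here is my sequence.

1. I will give every volunteer four conditions: IL-8 in the medium only (gradient), nowhere (baseline), in both compartments (uniform), and in the gel only (reversed).
2. I will keep the 20-second interval everywhere and embed stationary beads. Jitter inflates speed at short intervals, while long intervals miss turns.
3. I will fix one window from the pilots, since outward movement can peak around five minutes and fade after ten.
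4. With r as distance from the droplet center, I will compute v = mean[r(t+Δt) − r(t)]/Δt, speed s = mean(step length)/Δt, and the index v/s.
5. After confirming that baseline v is near zero, I will estimate chemotaxis as v(gradient) − v(baseline), with confidence intervals across volunteers. Chemokinesis is s(uniform) − s(baseline).
6. I will list v(uniform) separately. If it is positive, subtracting it gives a conservative estimate, and a null difference cannot rule out steering.
7. I will look for negative v in reversed droplets, without expecting a mirror image, because exposure histories differ.
8. Baseline cells barely move, so they cannot expose artifacts that need motility. I will randomly rotate stimulated tracks about their origins, away from the rim, and check that observed v exceeds the resulting distribution.

The drift rests on little evidence, and consumption or edge effects could contribute. I will measure ours instead of borrowing a correction.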